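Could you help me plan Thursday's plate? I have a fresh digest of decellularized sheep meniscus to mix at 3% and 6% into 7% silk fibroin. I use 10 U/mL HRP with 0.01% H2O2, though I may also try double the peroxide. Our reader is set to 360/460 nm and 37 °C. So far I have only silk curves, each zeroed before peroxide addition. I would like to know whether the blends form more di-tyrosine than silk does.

The light from your blends will come from newly formed di-tyrosine and from material that was already fluorescent. ECM's share of that background tends to sink for around ten minutes once HRP and peroxide are both present, and doubling the peroxide should deepen the loss. Your usual zero is taken too early to capture this, and a control lacking peroxide never reacts. The essential addition is therefore ECM alone with both reagents.

1. Plate replicates of silk, both blends, and ECM alone at 3% and 6%, with matched HRP and peroxide. Repeat the whole set at each peroxide dose. Include ECM without HRP to show drift and whether the loss needs the enzyme.
2. Read just before peroxide, immediately afterward, and at least every five minutes. Use the first of these as F(0) if dilution is negligible, and otherwise the second.
3. Calculate F(t) − F(0) to obtain S(t) for silk and B(t) for blends.
4. Locate tmin, the time when the averaged ECM-only curve is lowest, separately for each concentration and dose. Do this again for any new digest.
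5. From tmin onward, calculate E(t) = F(t) − F(tmin) for each ECM-only well. Record D = F(0) − F(tmin) separately. You cannot resolve crosslinking during the decline.
6. Plot each B(t) alongside S(t) + E(t). A blend above the sum could reflect silk–ECM crosslinks or a smaller background loss when silk is present. Fluorescence cannot separate these, so subtracting ECM from a blend need not isolate silk.
7. Add D to each blend's plateau as a rough sensitivity check. If your conclusion changes, report that difference as unresolved.
8. Test gelation separately, for example by inverting a tube, because ECM can brighten without setting.

The evidence for this dip is limited to one ECM source, and its size inside blends is unknown. If your sheep digest shows none, your usual subtraction will do.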